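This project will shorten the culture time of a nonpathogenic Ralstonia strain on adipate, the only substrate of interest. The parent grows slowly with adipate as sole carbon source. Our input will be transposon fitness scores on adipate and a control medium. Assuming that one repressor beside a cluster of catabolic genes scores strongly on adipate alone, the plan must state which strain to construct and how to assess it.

Pool scores report relative enrichment, so they can be enormous for poor growers when the parent cannot use the substrate. On glutarate, one Ralstonia strain needs a second, weakly enriched repressor deleted before it grows robustly. Our parent, however, already grows on adipate, and we seek only improvement there. In that same strain, deleting just the repressor that scores strongly on adipate improves adipate growth. We will therefore construct the single in-frame deletion, compare its lag, rate and final density with wild type in replicate, and keep it if it meets our needs.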